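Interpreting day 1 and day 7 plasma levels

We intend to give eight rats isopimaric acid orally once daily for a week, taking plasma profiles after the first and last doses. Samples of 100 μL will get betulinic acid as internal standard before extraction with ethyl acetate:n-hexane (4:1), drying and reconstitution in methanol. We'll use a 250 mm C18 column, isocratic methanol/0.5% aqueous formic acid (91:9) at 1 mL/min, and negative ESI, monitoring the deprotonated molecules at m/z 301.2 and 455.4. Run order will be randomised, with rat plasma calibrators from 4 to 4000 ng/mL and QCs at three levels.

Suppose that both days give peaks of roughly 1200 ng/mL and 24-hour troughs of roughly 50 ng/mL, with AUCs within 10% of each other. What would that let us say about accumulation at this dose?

I'll start with what remains in the rat when the next dose arrives. A trough of 50 ng/mL is about 4% of the peak, suggesting an effective half-life of roughly five hours. That predicts an accumulation ratio near 1.04, which fits the similar AUCs. Drug that is metabolised or retained in tissues leaves my measurement, so I am following only the parent in plasma.

Next, the compound passes into the organic solvent, through drying and into methanol. Some will stay with the protein or the tube, but plasma calibrators share those losses, and I see no reason for them to differ between days. Randomising the run also keeps detector drift from favouring either profile.

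At the detector, I wonder what else could be counted. Eicosapentaenoic acid has the same formula as isopimaric acid, and dietary oleanolic and ursolic acids match betulinic acid, so selectivity depends on the column. Could a background peak hide accumulation? Even if it supplied the entire trough, it would be only about 4% of the peak, and a real rise would still appear on top of it. Such a background would also be conspicuous in plasma calibrators extending to 4 ng/mL. Interference with the internal standard would have to change between days by just enough to cancel a real increase, which seems unlikely. A predose extract without internal standard would check both channels.

I would conclude that isopimaric acid shows no meaningful plasma accumulation over seven days of once-daily dosing at this dose. I'd report the day 7 to day 1 ratio of AUC over 0–24 hours, here about 0.9–1.1, with the unchanged peaks and troughs as support. That conclusion doesn't extend to metabolites, tissues or higher doses.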